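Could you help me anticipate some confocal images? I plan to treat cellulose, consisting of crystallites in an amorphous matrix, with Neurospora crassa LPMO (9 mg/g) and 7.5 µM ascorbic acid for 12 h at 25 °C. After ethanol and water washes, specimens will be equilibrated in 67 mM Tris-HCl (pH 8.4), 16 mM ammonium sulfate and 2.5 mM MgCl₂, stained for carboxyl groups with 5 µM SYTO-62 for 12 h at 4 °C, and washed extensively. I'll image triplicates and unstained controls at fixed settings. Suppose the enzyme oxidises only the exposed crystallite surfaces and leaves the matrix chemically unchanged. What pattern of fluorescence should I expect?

Expect bright patches where crystallites reach the surface, against a dim amorphous matrix. Large crystallites may show bright rims and dark interiors in optical sections, while fully buried ones should stay dark. Your unstained controls should show very little far-red fluorescence.

Oxidation at C1 leaves aldonic acid groups at the cleaved chain ends. These are negatively charged at pH 8.4 and hold the cationic SYTO-62. The enzyme cannot enter the crystal lattice, so the new binding sites are confined to exposed faces.

Could dye sticking to unoxidised cellulose or leftover enzyme change this picture? It would have to make the matrix about as bright as the oxidised faces. Unmodified cellulose has few charged sites, and your buffer salts and extensive washing disfavour weak adsorption. The enzyme is under 1% of the cellulose mass even before the ethanol and water washes, and any remnant should sit mainly on the faces it has oxidised. I would therefore expect only a faint background, with the exposed crystallites standing out in all three replicates.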